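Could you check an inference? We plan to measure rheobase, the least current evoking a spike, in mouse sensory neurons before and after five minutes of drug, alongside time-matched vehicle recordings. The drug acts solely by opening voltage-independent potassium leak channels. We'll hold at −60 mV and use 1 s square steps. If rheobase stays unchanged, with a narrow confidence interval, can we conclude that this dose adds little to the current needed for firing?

Most people would ask about drift during recording, but your time-matched controls cover that.

What made me pause was declaring a cell unaffected because it manages one response. Such tests conceal damage when success draws on only a fraction of the capacity being altered. After prolonged depolarization, for instance, sensory neurons can keep their step rheobase despite reduced sodium current, probably because a sudden step outruns channel inactivation.

That concealment needs a reserve to absorb the change. Your drug alters only passive leak, and you start each sweep from the same voltage. By Ohm's law, extra leak demands extra current to reach threshold, however many sodium channels are spare. A substantial effect would therefore show in your measurement.

So yes, you could draw that conclusion. Run the steps as planned, and report the change relative to vehicle with its confidence interval.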